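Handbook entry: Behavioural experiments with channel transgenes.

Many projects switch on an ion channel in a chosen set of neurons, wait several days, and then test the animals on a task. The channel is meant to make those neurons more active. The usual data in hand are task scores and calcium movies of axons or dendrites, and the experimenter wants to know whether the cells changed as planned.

1. Patch cell bodies at the induction time used for behaviour, alongside identically induced controls lacking the channel. Calcium in axons and dendrites can recover over days while firing stays nearly absent.
2. Inject increasing one-second currents and count only fast, narrow spikes, because slow plateaus can accompany suppression. Fewer spikes at matched current mean reduced excitability.
3. If you cannot patch, average evoked ΔF/F across all somata. Include non-responders, since omitting them hides silencing.
4. Repeat this for each new preparation, because the evidence covers one channel in one cell class.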